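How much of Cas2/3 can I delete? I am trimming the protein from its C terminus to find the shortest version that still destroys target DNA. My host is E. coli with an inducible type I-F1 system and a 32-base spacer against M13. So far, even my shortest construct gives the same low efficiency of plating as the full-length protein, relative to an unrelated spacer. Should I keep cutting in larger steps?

Delete the whole gene next. I-F1 Cascade can suppress M13 on its own, and if your empty vector protects equally well, you have been measuring binding throughout. An unrelated spacer cannot expose this, since it also stops Cascade from binding.

To map the real boundary, switch to plasmid transformation. Clone your complete, perfectly matched protospacer with its PAM into a multicopy vector. Introduce this and the non-target vector separately into each truncation strain, the full-length strain and the strain lacking Cas2/3. Spread serial dilutions on inducing plates that select for every plasmid, and calculate:

Interference = (non-target colonies per µg) / (target colonies per µg).

Do this independently at least three times. The strain lacking Cas2/3 will still show partial interference, and its value is your floor. Check that full-length protein rises convincingly above it, then find the truncation at which that extra interference disappears. Verify the constructs on either side biochemically.

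This behaviour is known from one I-F1 system expressed in E. coli, so run the complete deletion at your own induction level.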